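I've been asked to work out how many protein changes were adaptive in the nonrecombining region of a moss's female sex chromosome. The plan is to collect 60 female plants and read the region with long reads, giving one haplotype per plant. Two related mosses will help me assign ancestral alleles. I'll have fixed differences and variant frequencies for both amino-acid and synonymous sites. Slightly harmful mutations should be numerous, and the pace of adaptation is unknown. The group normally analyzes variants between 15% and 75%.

Before settling on a frequency window, I must calculate the McDonald–Kreitman estimate both ways: with derived variants at 15–75%, and with every unfixed variant at 15% or more. Each time I'll use kA − kS × R, with R = PA/(PS + 1). The k values count substitutions and the P values count qualifying variants, with A for amino-acid and S for synonymous.

My reason comes from simulated, completely linked 500-codon genes in stable populations. With many slightly harmful mutations and frequent sweeps, the narrow window mistakes harmful hitchhikers for adaptation, and widening reduces the overcount. Our moss estimate would be too high if the same applies. Yet those simulations tend to give two underestimates when sweeps are infrequent and purifying selection strongly depletes linked variation. Switching blindly could make things worse.

I'll resample whole haplotypes for intervals. If the estimates match, the window is unimportant, although a shared bias remains possible. If they separate, the gap won't tell me which is right, so I'll examine the frequencies.

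I'll group unfixed variants as low (below 15%), medium (15–75%) or high (above 75%) and find R for each. For every copy number i, I'll multiply the number of variants by i. Averaging within each class, including empty copy numbers, gives WA and WS. Then I'll calculate and bootstrap:

- D1 = R(low) − R(medium)
- D2 = WA(medium) − WA(high)
- D3 = 2WA(high) − WA(medium) − WS(high) × R(all variants)

Their support comes from simulations, so for field samples I'll treat them as leads. A strongly negative D2 with a small or negative D3 would make me suspect both estimates are low and try asymptotic McDonald–Kreitman extrapolation. Failing that, a clearly positive D1 sends me to the wider window. D1 around zero, negative D2 and large D3 would suggest rival beneficial mutations, and I'd try 15–75%.

Both estimates will go in my report. If the leads disagree or the story hinges on the window, I'll simulate this chromosome and pick the window that best recovers the known adaptive count.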